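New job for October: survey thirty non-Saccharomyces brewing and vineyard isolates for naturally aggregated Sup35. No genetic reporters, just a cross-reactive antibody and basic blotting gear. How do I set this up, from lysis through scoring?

Use semi-denaturing agarose electrophoresis (SDD-AGE), which needs only a horizontal tank and capillary transfer. First confirm by ordinary western that your antibody recognizes each species, ideally through the conserved C domain.

- Harvest 10 mL of log-phase YPD culture grown at 25 °C. Bead-beat cold in 200 µL of 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM PMSF and inhibitor cocktail. Clear at only 800 g for two minutes to retain polymers.
- Incubate 50 µg protein for ten minutes at room temperature in 0.5x TAE, 2% SDS, 5% glycerol and bromophenol blue. Boil a duplicate.
- Run 1.5% agarose at 3 V/cm for three to four hours, with TAE and 0.1% SDS in both gel and tank. Include [PSI+] and [psi-] S. cerevisiae on every gel.
- Transfer downward, wells included, onto nitrocellulose overnight in TBS, then probe normally.

Score a smear in either lane that recurs in three independent cultures as positive, monomer alone in both as negative, and two empty lanes as uninterpretable. Boiling usually collapses smears, but polymers of a divergent Sup35 may partly survive it, or enter the gel only after boiling. How often is unknown, so in such cases check that the boiled [PSI+] control collapsed and see whether formic acid releases monomer.

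Freeze stocks on arrival, since subculturing can lose prions, and expect few positives. Passage those three times on 3 to 5 mM guanidine hydrochloride, then retest without it. Permanent loss supports an Hsp104-dependent prion, although persistence doesn't exclude one in these species.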